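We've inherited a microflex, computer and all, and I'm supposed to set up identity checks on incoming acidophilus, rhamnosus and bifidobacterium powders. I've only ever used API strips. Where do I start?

Start by finding out whether the system can still identify anything. Ask Bruker to check the instrument and confirm that you have the Biotyper software, a transferable licence and a library covering your species. Back up the computer before changing anything, book some training and leave the instrument powered so it holds vacuum.

You'll need a target plate, HCCA matrix and its solvent, Bacterial Test Standard, formic acid, acetonitrile, ethanol and anaerobic jars. Get a reference strain of each species too, and practise on those first.

As with API, you work from colonies. Suspend 1 g of powder in 9 mL of peptone saline, let it rehydrate for 15 to 30 minutes, then dilute and plate. Use MRS, adding 0.05% cysteine for bifidobacteria, and incubate anaerobically at 37°C for 48 to 72 hours. Blends need selective plates, such as TOS with mupirocin for bifidobacteria, so that minor components aren't missed.

Pick five to ten colonies, covering every colony type. Smear each thinly in duplicate, add 1 µL of 70% formic acid, dry, add 1 µL of matrix and dry again. Calibrate with the test standard, and include a known strain and a matrix blank. Scores of 2.0 or above normally support a species, while 1.7 to 1.99 supports only the genus. Repeat low scorers using Bruker's tube extraction, and send anything unresolved for species-specific PCR or sequencing.

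Routine MALDI won't confirm a strain or reliably separate subspecies such as longum and infantis, so those claims need a molecular test. Rhamnosus can also be confused with casei or zeae because their spectra are similar, and newer libraries list it under Lacticaseibacillus. On an older stock library such as 3.1.66, zeae at 1.7 to 1.99 from these powders is most likely rhamnosus. Before questioning the lot, check with a rhamnosus PCR that excludes zeae and casei.

Before using results for release, write down your acceptance criteria and test the reference strains, a few close relatives and about three lots of each powder on separate days. Freeze a confirmed isolate from each supplier, as it makes the best comparison when a later lot looks odd.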